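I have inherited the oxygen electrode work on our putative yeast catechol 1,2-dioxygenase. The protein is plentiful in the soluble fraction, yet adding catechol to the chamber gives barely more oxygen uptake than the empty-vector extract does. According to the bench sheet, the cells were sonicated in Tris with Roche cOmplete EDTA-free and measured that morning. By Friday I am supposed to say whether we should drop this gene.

I need to clear the buffer first. That cocktail can almost abolish this activity, and an inhibited enzyme consumes little oxygen however correct its annotation is. The evidence comes from one yeast enzyme, so I must check ours. I will split a fresh pellet, lyse with and without cocktail, and measure promptly without freezing, since storage also costs activity. Some cocktail-free extract will then receive the original dose for the original time. If uptake appears on omission and falls on addition, the gene stays. Iron loading can wait until then.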